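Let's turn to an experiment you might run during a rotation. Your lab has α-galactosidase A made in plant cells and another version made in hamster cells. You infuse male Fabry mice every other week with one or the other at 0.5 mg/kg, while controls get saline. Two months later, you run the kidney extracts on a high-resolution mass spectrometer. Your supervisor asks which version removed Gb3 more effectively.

You will be tempted to add up every Gb3 peak. But think of this kidney as having three bins, holding Gb3 with no extra ceramide hydroxyl, with one, and with two. The enzyme drains the first bin and leaves the others nearly full.

Imagine starting with 200 units, half of them in the first bin. One enzyme takes that bin down to 5, and the other takes it to 20. That is fourfold, yet your totals are 105 and 120, a gap you could easily lose in animal variation.

So measure all three bins across chain lengths, sorting the peaks by structure. Scale to internal standard and protein, and give every mouse three sums. Then compare the enzymes on the non-hydroxylated sum: divide one geometric mean by the other and attach a confidence interval.

Keep the other bins in your report, because that lipid is still there. Plot each bin, and the total, as a percentage of saline. We have only modest evidence for this pattern, and that plot tells you whether your own mice follow it.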